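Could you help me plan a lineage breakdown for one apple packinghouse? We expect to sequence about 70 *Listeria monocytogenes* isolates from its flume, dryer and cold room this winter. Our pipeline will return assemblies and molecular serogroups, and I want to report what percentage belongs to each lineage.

The natural first attempt is to total IIb and IVb as lineage I. However, lineage III can be common in apple packinghouses, and some of its strains carry ORF2819 and consequently type as IIb. Your facility may harbor one.

Use the assemblies for core-genome MLST instead. Compute pairwise allele differences, including references from all four lineages, and draw a neighbor-joining tree. List serogroups alongside it for information. Calculate your percentages from branch membership, and count a IIb isolate as lineage I only when it sits on that branch.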